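In sterol-treated SV-589 human fibroblasts, the proteasome inhibitor MG-132 reduces the amount of UBIAD1 protein that co-immunoprecipitates with HMG CoA reductase. Yet the same treatment (10 µM, starting 1 hour before sterol) preserves the reductase and increases recovery of another partner, Insig-1. The cause is unknown.

Sterols trigger reductase degradation, and the usual approach is to protect such a bait (the protein you pull down) with inhibitor in every sample. Here that makes the controls look better while underrepresenting a real interaction. Good recovery of the bait and one known partner therefore cannot validate a negative.

To recover more UBIAD1, leave MG-132 out, at the cost of less reductase and Insig-1. Binding appears by 30 minutes of sterol treatment and persists as reductase declines. Also omit geranylgeraniol, a lipid that promotes reductase degradation and inhibits UBIAD1 binding at 10–20 µM. This is one workable recipe:

1. Deplete sterols for 16 hours in medium with 10% lipoprotein-poor serum, 10 µM compactin and 50 µM mevalonate.
2. Add vehicle or 1 µg/ml 25-hydroxycholesterol for 45 minutes at 37°C.
3. Lyse for 30 minutes at 4°C in PBS with 1% digitonin, 5 mM EDTA, 5 mM EGTA and protease inhibitors.
4. Spin at 20,000×g for 10 minutes at 4°C, then immunoprecipitate reductase from the supernatant.

It isn't established whether the effect can hide a partner completely, or whether it extends to other cells, stimuli, proteasome inhibitors or baits. Check before trusting a negative obtained only with inhibitor.

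Stimulate equal numbers of cells with and without inhibitor pretreatment. Harvest them together, allowing time for binding but before the bait is gone. Immunoprecipitate, including a control IgG, and blot for bait and partner in both input and precipitate. Judge recovery by the raw partner signal above background, since extra bait alone can lower the partner-to-bait ratio.

If partner recovery reproducibly falls with inhibitor, omit it and retest earlier negatives. If recovery holds or rises, keep the inhibitor for that partner. If too little bait survives without inhibitor to judge, first try more cells. If neither condition shows the partner despite good bait recovery, report it as undetected in both.

MG-132 remains the right choice for recovering more Insig-1 with reductase, accumulating ubiquitinated bait, or testing whether degradation requires the proteasome. When searching for new partners, include a stimulated sample without it.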